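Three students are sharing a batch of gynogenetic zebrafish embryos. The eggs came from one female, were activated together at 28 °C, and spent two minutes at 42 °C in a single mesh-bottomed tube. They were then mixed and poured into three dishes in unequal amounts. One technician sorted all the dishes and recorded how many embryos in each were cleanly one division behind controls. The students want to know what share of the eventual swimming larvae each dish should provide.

A larva is counted only if it stalls cleanly, looks normal at one day, and inflates its swim bladder. For a dish with S clean stalls, the expected count is therefore

L = S × m × b,

where m is the probability that a stalled embryo looks normal and b is the probability that a normal embryo inflates its bladder. Comparing two dishes gives

L₁/L₂ = (S₁/S₂) × (m₁b₁)/(m₂b₂).

Stall counts mislead when the last factor departs from one. This happens when groups are heated at different stages, since tolerance peaks briefly between pronuclear fusion and first prophase, around 18 minutes, and is poorer on either side.

These embryos, however, were activated together and heated in one tube before being mixed and divided. The dishes do not differ in the stage heated, so they share m and b, which cancel. The expected share for the first dish is simply

S₁/(S₁ + S₂ + S₃).

The students should use ordinary proportions of the stall counts, allowing for chance variation when numbers are small.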